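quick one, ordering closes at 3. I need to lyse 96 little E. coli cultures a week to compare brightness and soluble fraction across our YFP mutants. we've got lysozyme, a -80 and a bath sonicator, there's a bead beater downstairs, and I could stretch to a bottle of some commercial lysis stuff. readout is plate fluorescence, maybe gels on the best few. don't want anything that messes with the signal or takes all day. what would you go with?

I'd use B-PER, a mild detergent reagent, in a deep-well plate. It handles all 96 together, leaves YFP fluorescence intact and takes about an hour. Today, order that and a nuclease such as Benzonase or DNase I, plus deep-well plates, seals and black reading plates if you're short. Skip the sonicator, which is uneven across a plate and can disperse bright aggregates into the supernatant, making poor mutants look soluble.

Pellet 1 mL cultures, drain well and freeze at -80. Thaw and resuspend in 200 µL of B-PER with 2 mM MgCl2 and nuclease (about 25 U/mL Benzonase or 10 µg/mL DNase I). Shake gently for 15 minutes at room temperature. Many YFPs are quenched by chloride and low pH, so dilute for reading in 50 mM HEPES adjusted to pH 8 with NaOH, and use MgSO4 for lysis if yours are particularly sensitive.

Save some whole lysate, spin the rest at 3,000 to 4,000 g for 20 to 30 minutes, and read equal dilutions of total and supernatant at roughly 495 nm excitation and 535 nm emission. Rank solubility by supernatant over total. Normalise brightness to culture OD600, remembering that it includes expression and maturation. Put the parent YFP and an empty vector on every plate. On the first run, check that a known soluble FP comes out almost entirely in the supernatant, because unlysed cells look like insoluble protein.

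Detergent extraction isn't a reliable guide in every lab, so compare a few mutants first with lysozyme plus freeze-thaw, which is also your cheap alternative at about two hours. Replace the B-PER with 1 mg/mL lysozyme in that HEPES buffer, shake for 30 minutes, then freeze and thaw twice more. I'd keep the bead beater as a fallback for poor lysis, since it heats and foams samples.

Do run total, supernatant and pellet gels on your best few, because misfolded YFP is dark and fluorescence will overestimate the soluble fraction. Plate spins also leave small aggregates behind, so respin the winners above 20,000 g for 10 minutes and check that their fluorescence passes a 0.22 µm filter.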